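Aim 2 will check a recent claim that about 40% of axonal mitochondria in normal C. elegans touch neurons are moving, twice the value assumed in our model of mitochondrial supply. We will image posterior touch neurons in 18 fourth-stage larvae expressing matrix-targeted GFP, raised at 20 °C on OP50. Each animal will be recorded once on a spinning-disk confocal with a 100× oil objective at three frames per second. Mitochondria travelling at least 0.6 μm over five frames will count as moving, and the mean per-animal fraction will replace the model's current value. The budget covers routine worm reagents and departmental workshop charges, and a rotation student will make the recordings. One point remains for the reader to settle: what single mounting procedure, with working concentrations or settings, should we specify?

We need a mount that holds the axon still without changing transport, because this fraction goes directly into the model. Azide is out, since it poisons respiration and motors need ATP. Cooling slows motors too. Levamisole is convenient, but it contracts muscle and can alter transport, so a low result would be hard to interpret. A microfluidic trap avoids drugs, but fabrication and pressure control are a lot to ask of a general workshop and a rotation student for 18 single recordings. Polystyrene nanoparticles on stiff agarose give us drug-free restraint with routine materials.

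What could make that choice wrong? Starvation and oxygen depletion should be minor with one larva mounted briefly. Compression deserves more thought, since these are touch neurons. Their receptor currents adapt rapidly to steady pressure, which is reassuring, although it does not prove that transport is unaffected. That favours gentle, brief mounting, but hardly makes a drug the better option.

The assumption most directly affecting our number is that a moving spot means a mitochondrion moving along its axon. Five frames span about 1.3 seconds, and a worm that looks still can easily shift 0.6 μm in that time. A twitch could then score stationary mitochondria as moving and appear to confirm 40%. We can expose this within the same movies, because tissue motion shifts neighbouring mitochondria and landmarks together, whereas transport moves one relative to the others.

We should specify a fresh pad of 10% agarose in M9, about 0.5 mm thick, carrying one larva in 0.5 μl of 0.1 μm polystyrene beads at 2.5% weight per volume, with no anaesthetic. We lower a number 1.5 coverslip without pressing or sliding, leave it unsealed, and finish recording at 20 °C within ten minutes. These are typical working values. As our precaution, we apply the movement criterion to a stationary landmark in each movie, such as the cell body outline, and exclude intervals in which it too would count as moving. We can be fairly confident that this is the best practical mount, though less sure that any restrained animal exactly matches a crawling one.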